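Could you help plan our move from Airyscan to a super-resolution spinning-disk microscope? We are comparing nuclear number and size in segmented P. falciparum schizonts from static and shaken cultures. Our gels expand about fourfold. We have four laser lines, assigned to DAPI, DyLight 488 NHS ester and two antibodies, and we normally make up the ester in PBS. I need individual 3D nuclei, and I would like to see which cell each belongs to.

The most important change is to make up the ester in PBS containing 3% bovine serum albumin (BSA). Leaving out competing amines seems sensible, but it gives you prominent rhoptries and centriolar plaques with poor boundaries. Including BSA delineates red cells, parasite plasma membranes and nuclear envelopes. This happens during staining, so it carries over to a microscope of comparable resolution.

1. Fix intact infected cells in 4% formaldehyde. Anchor, embed, denature and expand normally, and measure each gel's expansion.
2. Move the gels back into PBS, block for 30 minutes in 3% BSA, incubate with primaries and wash.
3. Combine 10 µg/mL ester, secondaries and DAPI in 3% BSA/PBS. Even a blocked gel needs BSA in this mixture.
4. Shake gently for 2.5 hours at room temperature under foil.
5. Wash in PBS with Tween-20 three times, 10 minutes each, then re-expand in water.
6. Acquire stacks with a 0.2–0.3 µm step, noting the diluent with each file.
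7. Subtract the ester channel from DAPI. The envelope signal darkens the seams between nuclei that DAPI alone tends to join.
8. Generate surfaces using an automatic threshold, and review them for fusions and fragments.
9. Report expanded volumes, or divide by the measured linear factor cubed, which is 64 for fourfold expansion. These are still volumes of DNA staining.

Before processing both culture conditions, cut up one gel and try each diluent on the spinning disk. Individual BSA slices should show the host perimeter, parasite borders and a ring around every nucleus. Choose by how distinct those lines are, even if the other image is brighter, and confirm that subtraction leaves nuclear interiors intact.

Support for this effect is narrow and its cause is unexplained, so avoid calling it a lipid stain. Assign nuclei to cells by eye until you have validated automated whole-cell segmentation.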